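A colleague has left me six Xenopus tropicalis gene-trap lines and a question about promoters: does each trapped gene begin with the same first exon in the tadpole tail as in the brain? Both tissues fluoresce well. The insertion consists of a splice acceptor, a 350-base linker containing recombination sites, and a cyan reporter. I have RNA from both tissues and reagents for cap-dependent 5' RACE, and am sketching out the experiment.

The only cassette sequence that a fluorescence-producing message is sure to retain is the reporter's coding region. The linker has no such guarantee, because a cryptic acceptor near its far end could splice it away. Linker primers would give conveniently short products, but I might then compare promoters using only a rare isoform from each tissue.

So my antisense primers go inside the cyan reporter, clear of sequence shared with other markers. Measured from its start codon, I will try 200–300 for reverse transcription, 120–180 for the first PCR and 50–100 for the nested PCR. Even surprisingly small products get sequenced.

Working backward from the reporter, I will mark where each sequence leaves the cassette and map what lies beyond. I expect a cassette AG just before the retained portion and a donor on the host side, with genomic PCR confirming the insertion's position and orientation. Then I can compare first exons, allowing for distant, unannotated ones.

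This precaution is extrapolated from sparse evidence outside frogs. My own junctions will reveal whether the linker survives.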